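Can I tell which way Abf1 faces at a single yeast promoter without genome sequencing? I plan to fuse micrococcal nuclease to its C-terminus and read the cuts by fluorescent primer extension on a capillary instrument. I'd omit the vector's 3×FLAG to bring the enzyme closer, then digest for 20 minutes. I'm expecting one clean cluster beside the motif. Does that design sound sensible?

Leave the FLAG segment in. Trimming that linker from 33 residues to eight leaves cleavage essentially unchanged or, in bench experience, sometimes kills it. C-terminally tagged Abf1 cuts both flanks with either, and changing detectors won't change the cuts.

Stop at about 30 seconds and compare both flanks against free nuclear MNase, checking that your readout has enough signal. Late clusters without good motifs need separate confirmation. Only one-sided cutting gives direction, and symmetry doesn't mean random orientation. Since direction is your goal, keep the long linker and try an N-terminal fusion too, accepting that it may not help.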